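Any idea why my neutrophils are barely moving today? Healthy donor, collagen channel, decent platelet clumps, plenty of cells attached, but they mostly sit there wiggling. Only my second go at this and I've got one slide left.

If blood is still flowing, my best bet is that they're too cold. Neutrophils stick and wiggle at room temperature but crawl much better at 37 °C, and a slide can sit several degrees below the heater setting. Measure next to the channel, warm the slide and blood, and give it ten minutes.

If you've rinsed or stopped the pump, restart whole blood at about 100 s⁻¹ and film with it running. Neutrophils slow and lose direction without it, probably because the attractant comes from thrombi that are still growing.

Next, check the blood tube. Crawling needs calcium and magnesium, and citrate and EDTA bind these ions, whereas hirudin doesn't. Plain PBS is a problem too. For any step needing buffer, use HEPES-buffered HBSS or Tyrode's with 1 to 2 mM calcium, 1 mM magnesium, glucose and about 0.1% albumin, though it won't replace flowing blood.

They may also be moving more than you can see live, as crawling covers only about a cell length per minute or less. Take a frame every 15 seconds for ten minutes and play it back quickly, keeping the light low because strong fluorescence excitation can stall them.

Try all this on the current slide before touching the last one. If nothing changes, add 10 to 100 nM fMLP if you have it. If they then polarise and crawl, the cells are fine and the platelet stimulus was probably weak. If they don't, suspect old or overactivated cells, and save the last slide for a fresh draw, used within an hour with everything prewarmed and blood flowing throughout.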